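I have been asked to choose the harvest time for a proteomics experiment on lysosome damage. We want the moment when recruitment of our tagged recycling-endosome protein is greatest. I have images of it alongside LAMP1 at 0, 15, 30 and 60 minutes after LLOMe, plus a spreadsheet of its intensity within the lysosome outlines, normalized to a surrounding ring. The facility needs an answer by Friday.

This protein lives on endosomes, so it could gather beside lysosomes without entering their outlines. That would brighten the normalizing ring, and my best harvest time might have the spreadsheet's lowest value. Overlap could miss it too.

I'll run line profiles through lysosomes at each time. If the channels peak together throughout, overlap will do. Otherwise, for all four times, I'll measure distances from puncta to the nearest lysosome, then repeat with puncta scattered randomly through the same region. I'll choose the time when real distances fall furthest below random ones.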